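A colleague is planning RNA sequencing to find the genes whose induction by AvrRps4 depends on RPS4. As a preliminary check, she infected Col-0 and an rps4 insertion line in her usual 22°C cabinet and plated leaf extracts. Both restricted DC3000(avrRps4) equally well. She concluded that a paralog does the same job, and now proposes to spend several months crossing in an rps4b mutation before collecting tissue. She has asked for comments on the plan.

The crossing plan depends on a redundancy that these counts have not established. At 22°C, Columbia can resist without RPS4, partly through the temperature-sensitive gene SNC1. At 24°C, that support can disappear while wild type stays resistant. Her existing line may therefore provide the contrast she needs, whereas sequencing it cool could miss RPS4 targets that the backup also induces.

She should first grow and infect both genotypes at 22°C and 24°C, logging temperature at leaf level and matching light and humidity. Each needs an empty-vector treatment. Protection is the mean log10 count with empty vector minus that with avrRps4. If the mutant reproducibly loses protection at 24°C and Col-0 keeps it, she should collect RNA there and label the gene list with that temperature and accession. Going to 28°C would erase the contrast by disabling wild-type resistance.

Not every laboratory sees this shift, so the pilot should precede any sequencing order. If protection persists, double mutants become worthwhile, with both SNC1 and RPS4B as candidates.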